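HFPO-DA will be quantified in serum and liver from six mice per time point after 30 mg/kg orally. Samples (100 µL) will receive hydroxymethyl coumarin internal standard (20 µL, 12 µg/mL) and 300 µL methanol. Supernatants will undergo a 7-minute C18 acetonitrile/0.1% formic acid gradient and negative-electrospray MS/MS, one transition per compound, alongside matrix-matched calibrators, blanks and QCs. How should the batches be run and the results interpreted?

Results from batches that pass their controls will be read as HFPO-DA concentrations in serum and liver. Each batch will include a matrix-matched curve, blanks with and without internal standard, and low, middle and high QCs spread among randomized samples. A blank will follow the highest calibrator to check carryover. Calibrators and QCs should fall within 15% of nominal, or 20% at the quantification limit, and samples above the curve will be diluted with blank matrix and re-extracted.

Concentrations will be calculated from analyte-to-standard peak area ratios, corrected for dilution, and reported in µg/mL of serum or µg/g of liver. Each time point will be summarized as the mean and standard deviation of six mice, giving the peak concentration, area under the curve, terminal half-life and liver-to-serum ratio.

Natural components surviving precipitation are unlikely to distort these values, even with one transition per compound. To be counted, a component would need to match the retention time, precursor mass and fragment mass, and be abundant enough to compete. A 30 mg/kg dose should give peak concentrations of roughly tens of µg/mL or more, while the internal standard is equivalent to 2.4 µg/mL of sample. Both are far above likely background. The matrix blanks would reveal a peak in either channel, and the matched calibrators account for shared ion suppression. Any late samples below the quantification limit will be reported as such.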